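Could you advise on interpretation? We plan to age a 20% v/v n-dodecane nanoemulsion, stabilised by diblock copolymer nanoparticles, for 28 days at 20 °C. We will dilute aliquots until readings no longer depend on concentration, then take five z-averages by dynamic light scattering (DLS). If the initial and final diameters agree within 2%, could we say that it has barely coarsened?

Many would ask about multiple scattering, but your dilution deals with it. What limits you is that the evidence consists of one number describing many sizes observed together. Repeating such a number makes it more precise without revealing any change to which it is insensitive.

Your five readings could thus agree beautifully and still lead you to overstate stability. In this kind of emulsion, a month of droplet growth and broadening can leave the z-average almost untouched. The discrepancy remains unexplained, and there is no correction factor.

So no, agreement within 2% would not show that coarsening was slight. You need size distributions, with particular attention to their width. Separate the droplets by analytical centrifugation when fresh and then weekly, trying 1% v/v in 2 mm cells at speeds stepped from 500 to 4000 rpm. Check whether DLS polydispersity climbs too. Claim little coarsening only if the volume-weighted mean and standard deviation stay within replicate scatter and no coarse tail or second population emerges.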